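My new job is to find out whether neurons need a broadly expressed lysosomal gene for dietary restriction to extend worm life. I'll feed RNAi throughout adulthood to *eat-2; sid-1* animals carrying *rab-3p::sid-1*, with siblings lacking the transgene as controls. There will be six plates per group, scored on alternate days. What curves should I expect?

One promoter has to define the manipulated cells for weeks, although its reputation comes from young worms. Wherever a tool's reach is only partly mapped, unlisted cells may supply the effect. In flies, activating a supposed brain driver can raise sleep and then lower it, and the drop probably comes from nerve cord cells that the driver also reaches.

Likewise, I might see only the transgenic worms die early and thank neurons for another tissue's work. The siblings can't expose this, because removing the transgene removes its unintended activity too.

I know where to look: *rab-3* transgenes can express in the gut from roughly day 5 of adulthood, and *rab-3p::sid-1* can allow silencing there. Early deaths would thus leave both tissues in play. I'll test silencing of a gut fluorescent reporter on days 5 and 10 and run *nhx-2p::rde-1* intestinal knockdown in the *eat-2* background. Similar shortening would mean leakage could explain my curves, while none, despite verified knockdown, would strengthen the case for neurons.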